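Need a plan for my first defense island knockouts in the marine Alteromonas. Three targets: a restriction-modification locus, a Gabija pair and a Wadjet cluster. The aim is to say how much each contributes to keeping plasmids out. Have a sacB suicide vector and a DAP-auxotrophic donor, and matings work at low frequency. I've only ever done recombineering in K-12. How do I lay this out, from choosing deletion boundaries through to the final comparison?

Make unmarked deletions by two-step allelic exchange, then compare conjugation frequencies. Delete the restriction nuclease first, since that may ease later matings, but keep its methylase expressed. Losing methylation can switch on a silenced methylation-dependent (Type IV) nuclease that attacks DNA methylated by your donor, so one barrier replaces another and you underestimate restriction. How often this happens is unknown. Build the three singles and the triple with the methylase intact, adding doubles if you suspect overlap.

Remove Gabija and Wadjet whole. For every deletion, leave a few codons at either end, spare neighboring promoters, and check for antitoxins within your boundaries. Never leave the nuclease without its methylase. Unlike recombineering, you'll need 800 to 1,000 bp arms.

Mate overnight on marine agar with 0.3 mM DAP, then select without DAP, checking first that your antibiotic works at that salinity. Confirm integrants by PCR, grow without selection, and plate on 5 to 10% sucrose, keeping the sea salts. Screen about 24 antibiotic-sensitive colonies with primers outside the arms, as many will be wild type. Keep two independent mutants and sequence their genomes.

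For the comparison, use a replicating, mobilizable plasmid carrying unprotected recognition sites for the restriction system. Ideally test two sizes, because Wadjet activity depends on size. Mate all strains side by side on at least four days, fixing growth phase, ratio and time, and compare log transconjugants per recipient. Measure retention without selection too, where Wadjet may show most clearly.

Finally, complement any deletion with an effect. Gabija is mainly known for phage defense, so little change there would be unsurprising.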